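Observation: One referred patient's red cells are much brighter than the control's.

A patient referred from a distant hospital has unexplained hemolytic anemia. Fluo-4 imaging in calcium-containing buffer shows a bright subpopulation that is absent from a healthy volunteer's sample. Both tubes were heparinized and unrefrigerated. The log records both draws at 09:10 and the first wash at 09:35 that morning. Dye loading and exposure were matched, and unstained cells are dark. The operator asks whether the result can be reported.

Assessment: Check the interval between collection and washing. Falsely high resting calcium is a concern when heparin blood stays warm for a day or longer, as it may during shipment. Glucose and ATP fall, and the weakened cells take up calcium from the assay buffer.

Here the interval was 25 minutes, which is too short for that depletion. Fresh heparin blood is an appropriate specimen. The matched control and dark unstained cells also argue against a general staining fault or autofluorescence.

Action: Accept the run and complete the routine analysis. Subtract background, apply one brightness threshold to both samples, and record the median intensity and the fraction of cells above that threshold. Report a subpopulation with increased Fluo-4 signal, consistent with raised resting calcium. The finding gives neither a concentration nor a diagnosis. No redraw into another anticoagulant is needed.

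If follow-up blood is mailed: Use citrate-phosphate-dextrose-adenine tubes at 4°C. That precaution has not performed equally well in every laboratory, so compare stored and fresh portions of this patient's blood before relying on it.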